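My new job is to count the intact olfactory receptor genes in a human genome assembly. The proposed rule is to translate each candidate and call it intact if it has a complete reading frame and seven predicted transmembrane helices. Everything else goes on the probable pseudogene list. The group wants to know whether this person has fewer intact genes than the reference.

The gene total rests on that helix filter, since each miscounted receptor becomes a false pseudogene. These are GPCRs, and some predictors with good general scores miss the seven-helix count about half the time on one human GPCR collection. An error that large here would look like massive gene loss. Nor will published rankings settle my choice, as different labs get conflicting ones.

I'll take curated Swiss-Prot topologies for unchanged proteins and use CCTOP, which constrains a consensus with experimental evidence, for the rest. Even these give something other than seven for around a tenth of human GPCRs, so an odd count should prompt inspection.

Before substituting a single program, I'd need to push about 50 full-length receptors with well-supported counts, spanning the large olfactory subfamilies, through my exact workflow. I'd compare HMMTOP, TMHMM and one or two others, accepting roughly 90% correct or better with no subfamily lagging.

I'm going to process the assembly and reference identically, and review every complete reading frame with an unusual count before classifying it.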